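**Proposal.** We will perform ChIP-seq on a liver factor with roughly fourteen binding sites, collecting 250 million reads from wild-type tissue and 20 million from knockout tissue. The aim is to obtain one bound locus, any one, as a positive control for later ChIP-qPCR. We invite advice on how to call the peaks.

**Review.** Antibody cross-reactivity is the customary objection, but the knockout addresses it. More striking is the reliance on software to reconcile very unequal datasets, since rescaling need not equal sampling less. At this imbalance, MACS2 can miss about half the peaks found in subsets near the control's depth, for unknown reasons.

That may well happen here, but it damages a conclusion only if the missing sites matter. The applicants need a single locus, and half of fourteen leaves plenty. Subset calls and irreproducible discovery rate filtering would serve a complete catalogue, which they aren't making. They should run MACS2 on the full libraries at q = 0.05, pick a clear peak absent from the knockout, and design their primers across its summit.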